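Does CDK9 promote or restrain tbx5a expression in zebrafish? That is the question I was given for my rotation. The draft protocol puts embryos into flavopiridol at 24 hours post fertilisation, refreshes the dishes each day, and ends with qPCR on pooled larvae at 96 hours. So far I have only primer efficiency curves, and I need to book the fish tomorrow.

I should book enough for paired RNA and protein samples at 28, 48, 72 and 96 hours. Refreshed flavopiridol can lose its effect, with polymerase II phospho-Ser2 recovering by 96 hours, Cdk9 accumulating and gata4 swinging from below control to above it. With other CDK inhibitors, human cancer cells can even restore a transcript within a day without regaining phosphorylation.

I will compare both tbx5a and normalised phospho-Ser2 with age-matched vehicle siblings, taking the direction from the first collection with clearly reduced phosphorylation. Any later reversal may be rebound.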